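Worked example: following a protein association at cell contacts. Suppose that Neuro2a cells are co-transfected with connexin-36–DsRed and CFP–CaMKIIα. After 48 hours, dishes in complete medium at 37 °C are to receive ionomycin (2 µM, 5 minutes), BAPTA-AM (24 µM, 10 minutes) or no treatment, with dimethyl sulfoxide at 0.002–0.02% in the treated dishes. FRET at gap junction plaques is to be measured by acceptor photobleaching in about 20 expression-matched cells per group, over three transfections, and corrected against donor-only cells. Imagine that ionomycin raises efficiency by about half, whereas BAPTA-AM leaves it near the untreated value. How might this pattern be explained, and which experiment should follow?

The untreated dishes receive no dimethyl sulfoxide, so each comparison with them includes solvent as well as drug. To explain the result, the solvent would have to alter membranes or calcium enough to raise FRET by half within minutes. Such disturbances generally need concentrations approaching a percent or more, and the highest here, 0.02%, is roughly fifty times lower. The BAPTA-AM dishes also contain solvent and remain near baseline. The rise can reasonably be assigned to ionomycin.

The simplest explanation is that ionomycin raises cytosolic calcium, and calcium-bound calmodulin opens CaMKIIα, favouring its binding to the cytoplasmic regions of connexin-36. More donors then lie within a few nanometres of acceptors at the plaque, although rearrangement of existing complexes could also contribute. BAPTA-AM does little because resting calcium is already low. The remaining signal would reflect basal association or proximity that needs no calcium rise.

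The next experiment is to load cells with BAPTA-AM and then apply ionomycin, alongside each drug alone and untreated cells, comparing groups within each transfection. A calcium indicator in parallel dishes will show whether the chelator holds calcium down for the full five minutes. If buffering prevents the FRET increase, the response depends on intracellular calcium. A CaMKIIα mutant unable to bind calmodulin can then test the proposed link between calcium entry and association of the kinase with the plaque.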